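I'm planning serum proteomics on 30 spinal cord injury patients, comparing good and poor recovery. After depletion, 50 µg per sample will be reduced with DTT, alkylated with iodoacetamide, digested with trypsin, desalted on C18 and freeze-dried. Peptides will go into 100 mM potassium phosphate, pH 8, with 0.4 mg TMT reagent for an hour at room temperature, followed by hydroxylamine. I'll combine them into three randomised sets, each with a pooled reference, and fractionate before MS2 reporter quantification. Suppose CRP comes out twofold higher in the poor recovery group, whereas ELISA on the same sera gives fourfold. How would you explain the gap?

My first thought is whether the tagging could be incomplete. Phosphate has no amines to compete for the reagent, pH 8 suits the reaction, and C18 desalting removes the earlier reagents and amine buffers. An 8:1 ratio of TMT to peptide by mass is ample for an hour, and 100 mM buffer should absorb any acid left after freeze-drying. Even a uniform shortfall would cost signal while leaving ratios intact. To halve this ratio, labelling would have to be much worse in the poor recovery samples, and worse for CRP specifically to survive normalisation. I find that very unlikely.

Next I think about what reaches the collision cell. Each CRP precursor is isolated along with other peptides of similar mass-to-charge ratio, and they all release the same reporters. Most of those peptides do not differ between groups, so they pull the ratio towards one. If the true signals are 4 and 1, adding 2 units of background to each gives 6 and 3, which is twofold. That requires about half the total reporter signal to be interference. Fractionation reduces it, but this is still plausible for a modestly abundant protein in depleted serum, particularly when CRP is low in the good recovery group.

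I also wonder about CRP being lost during depletion. A constant fractional loss would cancel, though, and I see no reason for it to be twice as severe in one group.

So I would explain the gap as ordinary ratio compression from co-isolation in MS2 quantification. The methods agree on direction, and the ELISA's fourfold is the better estimate of size, provided the samples were within its calibrated range. I would keep the preparation as planned. To confirm the explanation, I would check whether CRP spectra with the highest isolation purity give larger ratios, or rerun the relevant fractions with SPS-MS3, expecting a shift towards fourfold.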